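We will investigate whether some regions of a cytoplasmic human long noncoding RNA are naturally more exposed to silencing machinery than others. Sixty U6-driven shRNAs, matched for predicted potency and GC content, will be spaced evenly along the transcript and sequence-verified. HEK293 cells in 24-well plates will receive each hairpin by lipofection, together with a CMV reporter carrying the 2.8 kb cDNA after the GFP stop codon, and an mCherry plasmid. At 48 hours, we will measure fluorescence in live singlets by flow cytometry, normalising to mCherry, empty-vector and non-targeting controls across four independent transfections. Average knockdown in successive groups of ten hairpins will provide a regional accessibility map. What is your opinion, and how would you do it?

Several ordinary sources of variation are reasonably controlled here. Normalising to mCherry addresses delivery, and non-targeting hairpins reveal general effects of shRNA expression. Predicted potency is imperfect, but GC matching and averaging ten hairpins should soften individual differences in processing and loading. Each group spans roughly 470 nucleotides, which is coarse but suits a regional question.

The harder issue is whether the RNA being measured resembles the one of interest. Natural exposure depends on folding, bound proteins and location. The reporter turns the noncoding sequence into the long 3′ untranslated region of an abundant, translated mRNA. Ribosomes should stop before the insert, so direct unwinding along its length is not the main worry. However, the fusion has different ends, lacks any native splicing history, and may recruit UPF1 and other factors associated with long untranslated regions. Strong CMV expression could also outstrip the proteins that normally cover particular segments, making protected regions look exposed.

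These differences would not cancel across hairpins, because they act on particular parts of the transcript. Proximity to the stop codon or poly(A) tail can influence silencing, and cryptic splicing or polyadenylation could remove whole blocks of target sites while leaving GFP intact, making them look protected. Averaging neighbouring hairpins preserves exactly these regional biases, and the non-targeting control cannot reveal them. Some local structure may survive in the fusion, but fluorescence cannot identify where.

There is therefore a high risk of obtaining a reproducible map of the reporter that misrepresents the natural RNA. The one change needed is to make the endogenous transcript the readout, using the same hairpins in cells that express it, sorting for comparable mCherry levels and measuring cytoplasmic RNA by RT-qPCR with the same few separated amplicons for every hairpin. Regional differences that agree across amplicons would support differing natural exposure with moderate confidence.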